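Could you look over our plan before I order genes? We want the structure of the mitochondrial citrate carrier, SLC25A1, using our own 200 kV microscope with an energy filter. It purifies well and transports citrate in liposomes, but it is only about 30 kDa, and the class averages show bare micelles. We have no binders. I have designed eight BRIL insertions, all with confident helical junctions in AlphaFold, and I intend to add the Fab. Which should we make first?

Make a loop chimera first, and hold the insertions in reserve. A confidently predicted junction can still flex, and at any voltage, aligning on a moving marker smears the carrier. A nanobody gripping a well-supported loop can hold it much more firmly.

Your carrier shares its fold with uncoupling protein 1, whose published nanobody recognizes the loop joining helices 4 and 5. Make sure your corresponding loop has a similar length, varies among orthologs and is dispensable for transport. Overlay that complex on your model and transplant the entire epitope, roughly 20 residues, joining where the backbones coincide, in register and without linkers. Also mutate neighboring positions to reproduce the donor's loop support and nanobody contacts.

Next, adapt the nanobody to the universal Fab, NabFab, by copying the Fab-contacting framework positions from TC-Nb4 while leaving the antigen contacts alone. Add NabFab and the anti-Fab nanobody that stiffens its elbow, and freeze once all four proteins coelute. Undecyl maltoside is a reasonable purification detergent.

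Transfer across this family remains untested. Repeat your expression and liposome measurements beside wild type, and judge a pilot map by the carrier's helices. Treat the borrowed loop as non-native.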